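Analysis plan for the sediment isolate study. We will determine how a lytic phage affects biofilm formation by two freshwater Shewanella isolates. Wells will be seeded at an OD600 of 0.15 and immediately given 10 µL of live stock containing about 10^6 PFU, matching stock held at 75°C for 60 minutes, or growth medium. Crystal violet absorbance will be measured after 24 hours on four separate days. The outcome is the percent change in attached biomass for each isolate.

Medium-treated wells (U) will serve as the baseline, because heated stock can raise biomass independently and thereby mask stimulation or suggest a false reduction. For each isolate and day, blank-corrected means will give the live-stock (P) effect, 100 × (P − U) / U. Heated stock (H) will be analyzed as its own treatment, using 100 × (H − U) / U. Both estimates will be reported. Since evidence across laboratories conflicts, we will examine H/U for each isolate and describe heated stock as neutral only if it stays close to one.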